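Whenever a method collects from just one place, target that settles somewhere else is missing from the total.

In cell migration assays, for example, cells crawl through a membrane and are counted on its underside. Over a day or more, some drop to the well floor. Crossing is underestimated, and only counting the normally discarded well reveals by how much.

**Exercise**

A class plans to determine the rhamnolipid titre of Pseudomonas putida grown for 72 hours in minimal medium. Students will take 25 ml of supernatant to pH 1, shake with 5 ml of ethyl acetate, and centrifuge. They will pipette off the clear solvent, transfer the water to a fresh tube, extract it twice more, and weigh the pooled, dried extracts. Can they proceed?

**Solution**

The plan treats leaving one compartment as arriving in the next, so anything that stops in a third goes uncounted. The water is the starting chamber, and the solvent is the membrane's underside. The well floor is the interphase, a band between the liquids that probably traps product in protein. It is heavy at pH 1 and stays in the first tube, so the titre will be too low. Repeat extractions won't help, since the water has already lost over 98% of its rhamnolipid.

Change the pH to 3.0, where this medium gives little interphase. Too little acid also costs product, so reverse any overshoot carefully with NaOH. Then verify recovery by HPLC, using measured volumes: divide the rhamnolipid mass in the organic phase by that in the original supernatant.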